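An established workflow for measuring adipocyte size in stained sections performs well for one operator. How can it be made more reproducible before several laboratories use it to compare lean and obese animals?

The most useful step is a small ring trial, in which every laboratory measures the same material from a written protocol before the study begins. First have a colleague follow that protocol unaided, since each question they ask reveals a judgement the original operator has never written down.

Standardise the tissue handling, because shrinkage and sampling can outweigh software differences. Specify the depot and position within it, fixation (for example, 24 to 48 hours in 10% neutral buffered formalin), processing schedule and staining. A reasonable design is 5 µm sections at three levels at least 200 µm apart, with systematic random fields giving 300 to 500 cells per animal. Calibrate each microscope with a stage micrometer and use similar pixel sizes.

Distribute one fixed version of the software and settings, with example images showing how to treat torn membranes, merged cells, vessels and crown-like structures. Test the size limits on both lean and obese tissue, since an upper cutoff chosen for lean fat can silently discard the biggest cells. Large cells also touch image edges more often, so use whole-slide scans or large tiled fields. Operators should work with coded files and record exclusions and manual edits.

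For the trial, use about five lean and five obese animals. Circulate identical images first to test the analysis, then unstained sections to add staining and imaging, and finally adjacent pieces of tissue to add processing. Compare laboratories with each other and with a hand-traced reference using Bland-Altman plots, looking especially for bias that grows with cell size. For that reference, trace every eligible cell in preset regions with the automated outlines hidden, because laboratories sharing software can agree closely while all missing the same cells. Agree limits beforehand, such as median areas within 5% on shared images and 10% on shared sections. If one stage keeps failing, centralise it.

In the study itself, every laboratory and staining batch should include both lean and obese animals. Treat the animal as the experimental unit, include laboratory in the model and report size distributions alongside medians. A section from a common reference block in each batch will reveal drift.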